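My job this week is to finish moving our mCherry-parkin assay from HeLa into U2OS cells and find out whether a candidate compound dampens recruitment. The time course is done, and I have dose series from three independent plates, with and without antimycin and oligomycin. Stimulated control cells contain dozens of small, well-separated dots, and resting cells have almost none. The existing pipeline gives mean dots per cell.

Is there a reason to change the score along with the cells? There would be if parkin collected into one or two large masses. An inhibitor could then drain protein from each mass without altering the tally, and I would need total area and punctum-to-cytoplasm intensity to see it.

These cells make dozens of separate dots, though. Weaker recruitment should leave fewer of them above the detection threshold, and there is plenty of room between dozens and almost none for a partial effect to show. Counting fits, so I'll keep the pipeline.

I'll glance at the outlines on a few control fields, fix the detection settings, and run every well with them. Then I'll average dots per cell within each well and compare each dose with stimulated vehicle on the same plate, treating the plates as my replicates. As always, I'll check the compound-only wells, cell numbers and mitochondrial images. If those look normal, a consistent fall in counts with dose will support reduced recruitment at our chosen time.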